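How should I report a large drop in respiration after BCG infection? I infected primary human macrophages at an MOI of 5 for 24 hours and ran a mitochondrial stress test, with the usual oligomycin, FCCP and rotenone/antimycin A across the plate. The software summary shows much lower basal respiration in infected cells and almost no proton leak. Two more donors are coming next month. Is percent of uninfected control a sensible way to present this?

Open the raw traces before calculating percentages. The software subtracts the rate after rotenone/antimycin A as though it had been constant throughout. At your infection level, prior FCCP can drive that rate up, which exaggerates suppression. If it ends above baseline, the subtraction is invalid and both parameters turn negative. Don't zero or drop those wells, and remember that positive values can be biased too.

Rerun with about twelve wells per condition, controls included. Give six the full sequence, and give six oligomycin, vehicle and rotenone/antimycin A at identical times on the same plate. After normalizing, let NM be the mean of the post-inhibitor minima in that condition's vehicle wells.

- Basal respiration equals the last baseline rate minus NM.
- Proton leak equals the lowest oligomycin rate minus NM.

Don't borrow NM from uninfected cells, because infection alone can raise it. Check that leak falls between zero and basal respiration, then express each donor's results relative to control. A real decrease may remain.

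This artifact has not been widely examined, but comparing your two sets' final rates will show whether you have it.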